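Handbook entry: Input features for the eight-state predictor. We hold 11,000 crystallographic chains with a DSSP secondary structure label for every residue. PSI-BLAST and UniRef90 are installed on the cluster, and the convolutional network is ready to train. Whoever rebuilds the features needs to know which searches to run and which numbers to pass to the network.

A hasty build that keeps only the third-round profile can give away one or two accuracy points. Later rounds recruit distant relatives whose local structure may differ, probably diluting the signal.

1. Search full sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, writing profiles with `-out_ascii_pssm`. Without the last-round flag, the saved profile lags one round.
2. Allow thousands of hits, because the top few are often redundant. An inclusion E-value of 0.001 is a conventional start.
3. Confirm that both profiles appear for a few chains. If a search converges early, reuse its first profile to keep the input width constant.
4. Concatenate both 20-column log-odds blocks with the one-hot sequence. This preserves round 1, the round most worth keeping.
5. Leave scores raw, because a sigmoid flattens strong ones and may cost a little accuracy. Avoid the percentage columns, which can cost a couple of points.
6. Validate against single rounds and sigmoid scores, using several seeds, because findings differ between labs.
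7. Test once on chains below 25% identity to all training and validation chains, since reused validation data flatter accuracy.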